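An endocrinologist might reasonably expect tissue that makes a hormone to release it. Young brain organoids, however, can contain the enzyme that produces thyroid hormone T3 while none appears in their medium. Possibly they hold on to it or break it down.

Foamy virus offers a companion case. A cell can be infected without running the viral activator Tas, so markers that rely on Tas may reveal only a minority of infections. The mechanisms differ, but each method sees just the subset that also does something else.

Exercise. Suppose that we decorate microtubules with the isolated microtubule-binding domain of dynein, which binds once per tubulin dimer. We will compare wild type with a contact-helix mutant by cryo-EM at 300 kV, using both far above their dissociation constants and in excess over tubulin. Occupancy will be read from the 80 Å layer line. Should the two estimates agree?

Solution. This method also sees a subset, namely bound molecules that keep to a regular spacing, and counting a subset understates the whole. Bound domains match the hormone made or the cells infected. Staying in position matches release or Tas activity.

Both proteins should nearly saturate the lattice, but if the altered contact permits rocking, the mutant will appear less abundant, suggesting a loss of binding that hasn't occurred. A kinesin mutant can behave this way. For dynein it remains a suspicion.

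To settle it, separate the two things that the line combines, occupancy and order. Average unselected segments in real space and integrate density outside the wall, against bare and saturated controls. This domain is small and its density may be faint, so also run co-sedimentation in the same buffer, with and without microtubules. If density and pelleting hold up while the line weakens, report a well-bound, disordered mutant.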